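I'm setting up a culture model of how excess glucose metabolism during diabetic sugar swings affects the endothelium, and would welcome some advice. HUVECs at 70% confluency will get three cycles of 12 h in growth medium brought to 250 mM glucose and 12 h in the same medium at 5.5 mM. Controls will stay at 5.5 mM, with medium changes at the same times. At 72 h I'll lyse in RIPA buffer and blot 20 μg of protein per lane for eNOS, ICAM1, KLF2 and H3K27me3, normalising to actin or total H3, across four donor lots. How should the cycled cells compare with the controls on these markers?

The deciding quantity is the size of the glucose step. Moving from 5.5 to 250 mM adds about 245 mOsm/kg to medium of roughly 290, nearly doubling its osmolality. The usual 25 mM model adds only about 7%, which cells tolerate well. Here, each addition will shrink the cells sharply, and each return will swell cells that have adapted. Stress of this size can arrest growth, alter chromatin and trigger apoptosis.

The extra sugar also buys little extra metabolism, because endothelial glucose transport and phosphorylation are approaching saturation by 25 mM. Matched medium changes do not control for tonicity, and equal protein loading would conceal cell loss by sampling only the survivors.

The cycled cultures will therefore most likely be sparse and damaged. The expected diabetic pattern of lower eNOS and KLF2 with higher ICAM1 and H3K27me3 might partly appear, but the directions are unreliable and could not be attributed to glucose metabolism. The concentration should be checked for a tenfold slip, since 250 mg/dL is only about 14 mM. The experiment should cycle between 25 and 5.5 mM, with a parallel arm cycled with 19.5 mM mannitol added to normal medium and a viability check at harvest.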